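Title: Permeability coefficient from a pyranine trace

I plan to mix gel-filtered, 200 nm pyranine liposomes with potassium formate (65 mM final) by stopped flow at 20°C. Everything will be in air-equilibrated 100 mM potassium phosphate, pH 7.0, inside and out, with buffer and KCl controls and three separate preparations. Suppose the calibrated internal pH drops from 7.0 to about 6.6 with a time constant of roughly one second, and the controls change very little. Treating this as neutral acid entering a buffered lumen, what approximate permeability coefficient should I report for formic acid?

Report roughly 2 × 10⁻³ cm/s, good to about a factor of two.

With a pKa of 3.75, 65 mM formate at pH 7.0 supplies about 0.037 mM neutral acid. Your phosphate buffers at roughly 55 mM per pH unit, so an initial fall of 0.4 units per second means acid enters at about 22 mM/s. A 100 nm radius gives a volume-to-area ratio of 3.3 × 10⁻⁶ cm. Then P ≈ (22 × 3.3 × 10⁻⁶)/0.037 ≈ 2 × 10⁻³ cm/s. Simply dividing volume-to-area by the time constant would underestimate this several hundredfold, because much acid must enter to titrate the lumen.

Dissolved CO₂ crosses quickly and could act as an open buffer, but air equilibration at this pH gives only about 0.06 mM bicarbonate. That adds roughly 0.1 to 0.2 mM per pH unit, well under 1% of the phosphate's capacity, so it needs no correction.

For the final figure, fit each preparation's full trace using its measured radius, and give the mean and spread at 20°C.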